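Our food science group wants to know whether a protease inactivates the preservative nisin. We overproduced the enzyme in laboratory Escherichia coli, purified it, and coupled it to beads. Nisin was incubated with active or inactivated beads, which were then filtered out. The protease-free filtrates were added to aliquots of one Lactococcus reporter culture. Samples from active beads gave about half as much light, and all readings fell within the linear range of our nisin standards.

Read the lower signal as a loss of active nisin. Subtract blanks, interpolate from the standards, and report the ratio of active-bead to control samples with a confidence interval across independent incubations.

Dimming becomes ambiguous when reporter cells themselves overproduce a target-consuming enzyme, which can reduce output nonspecifically despite healthy growth. That calls for comparing half-maximal doses across drugs with different targets, a test with mixed results between laboratories that needs checking locally. Here every sample meets the same culture and the enzyme never reaches it, so ordinary calibration suffices.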